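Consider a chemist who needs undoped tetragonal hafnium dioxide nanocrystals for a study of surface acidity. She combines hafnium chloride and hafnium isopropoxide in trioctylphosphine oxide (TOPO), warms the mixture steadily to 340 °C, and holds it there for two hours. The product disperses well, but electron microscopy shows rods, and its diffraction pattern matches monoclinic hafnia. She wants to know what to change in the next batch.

The solvent must be hot before the precursors meet it. Gradual heating gives monoclinic rods, probably because crystals nucleate on the way up, where elongated growth is favored. Premix 2 mmol of each solid in a glovebox, and heat 10 g of degassed TOPO alone to 340 °C under argon. Working behind a shield in a hood, add the powder all at once with vigorous stirring against an argon counterflow. Start with a two-hour hold, and confirm the tetragonal phase by diffraction. Adding at 390 °C preserves that phase and gives slightly smaller particles.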